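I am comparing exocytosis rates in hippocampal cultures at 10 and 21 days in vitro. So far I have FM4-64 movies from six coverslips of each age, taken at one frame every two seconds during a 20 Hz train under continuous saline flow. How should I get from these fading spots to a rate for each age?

A spot fades when vesicles fuse and their dye escapes before the membrane is recaptured. FM4-64 detaches slowly, so even under flow your movies may undercount fusions. Record new ones with a dye scavenger, about 1 mM Advasep-7, present from the wash through the end of stimulation. Washing with it beforehand only lowers background.

Evidence across labs is inconsistent, so confirm at each age that rapidly dissociating FM2-10, also with scavenger, fades no faster. Improve dye removal if it does. Then divide each 20-second window's loss rate by its starting fluorescence, after subtracting unreleasable signal.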